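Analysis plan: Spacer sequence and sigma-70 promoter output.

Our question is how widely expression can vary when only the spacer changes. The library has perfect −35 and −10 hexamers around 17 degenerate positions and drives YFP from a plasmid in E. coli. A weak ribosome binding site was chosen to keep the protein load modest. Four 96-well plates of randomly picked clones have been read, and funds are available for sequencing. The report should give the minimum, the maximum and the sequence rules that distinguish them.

Perfect hexamers at the ideal spacing put this entire library near the strongest promoter architecture, where most variants may never produce a colony. The weak ribosome binding site offers no assurance, because it reduces protein synthesis while transcription continues. Random picking samples only what lived, so we will test for loss before interpreting the plates.

First, we will assemble three libraries in parallel: the present design, a low-activity design with 15 bp spacers, and the degenerate region with no hexamers. Assemblies will be run in triplicate with identical DNA input and one lot of cells.

Second, we will divide the colony count of the present design by that of each control. Ratios falling below one by more than replicate scatter will point to selection.

Third, about fifty clones from each library will be sequenced. A motif of k fixed bases is expected at a frequency of 1/4^k, so the two-base extended −10 should occur in about one clone in sixteen. The promoterless library will show whether synthesis shifted that baseline. This comparison and the yield ratios carry the most weight, since a motif needed for survival would be common in bright and dim clones alike.

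Fourth, we will rebuild at a different translation strength, including our best promoter as a recloned reference. Recovery of stronger promoters only at the weaker setting would indicate protein burden. The same ceiling at both settings would not establish a true limit.

Fifth, we will hold each enriched motif constant, randomize the rest, and measure output. The extended −10 helps poor promoters but may dampen consensus ones, probably by hindering polymerase escape.

Such loss is documented for just one host, vector and reporter, so our controls will determine the reporting. Agreement in yield and composition permits standard statistics. Disagreement means that the rules describe survivors and the maximum is only the strongest recoverable. We would then try repression until measurement, trusting this untested remedy only if both measures approach the controls.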